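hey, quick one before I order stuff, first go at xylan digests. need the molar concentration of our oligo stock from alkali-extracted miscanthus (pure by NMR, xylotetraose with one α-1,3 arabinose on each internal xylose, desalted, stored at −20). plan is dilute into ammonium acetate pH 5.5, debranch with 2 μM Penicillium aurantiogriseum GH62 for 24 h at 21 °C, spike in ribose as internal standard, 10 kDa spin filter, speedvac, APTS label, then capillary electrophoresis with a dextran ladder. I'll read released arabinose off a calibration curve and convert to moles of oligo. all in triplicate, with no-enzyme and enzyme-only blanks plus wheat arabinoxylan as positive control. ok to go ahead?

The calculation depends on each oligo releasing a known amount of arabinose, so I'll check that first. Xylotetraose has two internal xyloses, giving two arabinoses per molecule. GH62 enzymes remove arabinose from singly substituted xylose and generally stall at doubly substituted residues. Yours are single substitutions, and alkali should have removed any obstructing esters. But is the right linkage enough to guarantee complete release? The enzyme binds a stretch of backbone, and in your oligo each target xylose has a substituted neighbour. That might make no difference, slow the reaction or stop it, and the structure alone can't tell me which.

A tentative answer comes from a small amount of experimental work on this enzyme: arabinoses on adjacent xyloses can resist it outright, despite a high dose and a day's incubation, while a GH51 arabinofuranosidase still cleaves them. Not every lab sees the same behaviour, so it is a risk to check directly. If it happens here, you would measure little or no arabinose and badly underestimate the stock. The wheat arabinoxylan would give false reassurance, because its isolated arabinoses would still come off.

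I'd switch the debranching enzyme to GH51 before ordering, and add a linear xylotetraose standard to check completion. Run digested and undigested oligo beside that standard, since branched oligos don't migrate by sugar count and the dextran ladder alone won't identify them. Once all the oligo runs as xylotetraose, you can use two arabinoses per molecule for the conversion.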